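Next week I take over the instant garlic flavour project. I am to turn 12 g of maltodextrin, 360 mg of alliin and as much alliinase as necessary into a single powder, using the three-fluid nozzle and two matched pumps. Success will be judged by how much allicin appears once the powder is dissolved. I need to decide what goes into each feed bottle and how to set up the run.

My instinct is to bury the protein in the middle of the droplet. But what would I be protecting it from? Gentle drying in maltodextrin barely dents alliinase activity. And at equal flows, putting it in the middle sacrifices upwards of a fifth of the allicin. That deficit is in usable alliin, so no later addition of enzyme repairs it. Putting the enzyme on the outside gives full yield, which makes the tubing my main decision.

My 12 g of carrier in 388 g of water makes 400 g of 3% solution, which I'll divide equally. One bottle gets the 360 mg of alliin, or 3% of total carrier mass. The other gets 36 mg of alliinase, for a ratio of 1:10.

Both pumps will run at 2.5 mL/min, with air entering at 120 °C and leaving at no more than 50 °C. An hour after dissolving a portion containing 10 mg of alliin, I should find close to 4.6 mg of allicin.

I'm labelling the alliin bottle "inner" and the enzyme bottle "outer" now.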